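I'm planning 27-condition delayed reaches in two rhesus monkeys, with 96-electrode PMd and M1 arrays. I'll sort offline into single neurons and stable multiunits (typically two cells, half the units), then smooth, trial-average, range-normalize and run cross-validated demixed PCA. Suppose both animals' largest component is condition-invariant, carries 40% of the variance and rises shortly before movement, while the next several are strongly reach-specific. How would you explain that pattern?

I'd read it as a real population signal tied to the transition into movement, shared across reaches, alongside separate components that reflect which reach is being made. Each neuron can mix both, so units can look strongly tuned while the largest single pattern mostly tracks when the animal moves.

Could the multiunits manufacture that by averaging away tuning? Pooling many differently tuned cells would favour whatever they share, but you're typically pooling two, in only half the units. That could raise the invariant share modestly, yet the cells must already have a common time course for summing to favour it. The strong reach-specific components also show that plenty of tuning survives.

The size is convincing too. Unrelated responses across 27 conditions would put only roughly 4% of the variance into their common mean, against your 40% in one cross-validated component in each animal. Its rise just before movement fits a shift from preparation to execution, with the next components carrying the details of the particular reach.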